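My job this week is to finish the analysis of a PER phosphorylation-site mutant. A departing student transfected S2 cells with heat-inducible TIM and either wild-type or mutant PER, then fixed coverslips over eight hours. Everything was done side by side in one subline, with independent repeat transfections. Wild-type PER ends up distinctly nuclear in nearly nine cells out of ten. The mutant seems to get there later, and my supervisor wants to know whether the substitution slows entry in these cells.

The standard approach is to compare the two time courses directly, and its weakness is that the cells' import machinery can set the pace. In sublines that seem low in importin α1, even wild-type PER and TIM enter slowly, and half or more of the cells may stay cytoplasmic. That can flatten differences between variants, and it calls for matched wells with and without full-length importin α1.

Our wild type, however, becomes distinctly nuclear in nearly every cell without help. This subline already imports efficiently, and the mutant was tested alongside it. A wait of several hours does not change my view, because efficiently importing cells can show that too. I see no reason to repeat the series with a third plasmid.

I will have the labels hidden, count at least 100 cells per condition, and keep uniform staining apart from nuclear staining. Then I will compare onset and plateau across the repeat transfections. If the shift holds, I will report that the substitution slows nuclear accumulation in these S2 cells.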